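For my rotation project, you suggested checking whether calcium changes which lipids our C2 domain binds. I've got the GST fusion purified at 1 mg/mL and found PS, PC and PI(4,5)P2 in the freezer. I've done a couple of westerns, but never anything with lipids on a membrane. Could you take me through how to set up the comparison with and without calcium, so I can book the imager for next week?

Run two identical membranes side by side, one with calcium and one with EGTA, plus a second pair probed with GST alone. Allow an afternoon for spotting and blocking, incubate overnight, and book an hour on the imager the next afternoon.

Dilute each lipid to 200 µM in chloroform:methanol:water (1:2:0.8), using glass vials in a fume hood, and make twofold dilutions down to 12.5 µM. Mark four pieces of nitrocellulose in pencil and spot 1 µL of each dilution about 1 cm apart, giving 200 to 12.5 pmol. Include a solvent blank, with PC as your likely negative lipid. Dry for an hour in the dark. Dot about 10 ng of fusion protein in one corner to check detection.

Prepare TBS (50 mM Tris pH 7.5, 150 mM NaCl) with either 1 mM CaCl2 or 2 mM EGTA, checking the final pH. Avoid PBS, which precipitates calcium, and milk, which contains it. Keep each membrane in its assigned buffer throughout, including antibodies and washes, because calcium-dependent binding reverses quickly.

Block for an hour in fresh buffer containing 3% fatty-acid-free BSA. Add protein at 1 µg/mL, which is 5 µL of your stock in 5 mL of blocking buffer, and rock overnight at 4°C. Use about 0.5 µg/mL for GST alone. Wash three times for five minutes with buffer containing 0.05% Tween-20. Incubate with anti-GST and then HRP secondary for an hour each at your western dilutions, washing after each. Add ECL and image all the membranes together at several exposures.

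Blocking first, as in a western, can weaken lipid signals, including PS, possibly by covering the head groups. Whether this matters on nitrocellulose in TBS is uncertain, so spot a duplicate set of four and put them, dry, straight into blocking buffer already containing their protein for the same overnight incubation. Compare calcium with EGTA within each set.

Stronger PS spots with calcium would be typical, although some C2 domains are calcium-independent and PI(4,5)P2 may bind in both conditions. Discount spots that also appear with GST alone. If only the protein dot shows, try 5 µg/mL. Repeat any difference at 100 µM calcium, then confirm it by liposome co-sedimentation, which is also your fallback if the membranes stay blank.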